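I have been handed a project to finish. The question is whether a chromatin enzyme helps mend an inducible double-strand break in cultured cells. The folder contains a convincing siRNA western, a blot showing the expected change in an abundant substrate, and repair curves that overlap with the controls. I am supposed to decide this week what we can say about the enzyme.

Those blots cannot tell me whether leftover enzyme still reaches the break, which may need very little. I need ChIP beside the cut for the enzyme and its histone mark, from before induction through late repair. At each time, I will subtract IgG from percent input and divide knockdown occupancy by non-targeting occupancy, provided that control clearly exceeds background. The mark gets normalized to total histone. I can write "dispensable" only if recruitment and local activity stay suppressed throughout. Until then, repair was unchanged at the depletion achieved, and the requirement is unresolved.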